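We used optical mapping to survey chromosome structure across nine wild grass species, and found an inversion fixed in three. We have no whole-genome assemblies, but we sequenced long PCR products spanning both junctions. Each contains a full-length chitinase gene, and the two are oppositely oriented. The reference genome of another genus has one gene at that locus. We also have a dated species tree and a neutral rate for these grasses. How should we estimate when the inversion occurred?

The usual approach takes divergence between the junction copies as the inversion's age, but this assumes that staggered breaks created both together. An inversion breaking between older tandem genes also leaves one at each end, oppositely oriented. Your reference cannot exclude that history, because duplication may have followed its split. Such breaks are too common to dismiss by parsimony.

1. Start with the optical maps, which give your most important evidence. Mark carriers on the dated tree. The inversion falls between the three carriers' common ancestor and their split from the nearest noncarriers.
2. Sequence the corresponding regions in the closest noncarrier. Align both junctions with these and with each other, including noncoding DNA. Shared intergenic sequence and truncated genes favor staggered breaks. Your two complete genes raise suspicion of earlier duplication.
3. Build a gene tree with neighboring chitinases and outgroup genes to place the duplication. Adjacent copies in a close noncarrier are strong evidence that it came first. Check by sequencing, since optical maps can miss small duplications.
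4. Calculate T = K/(2r) with its uncertainty, where K is corrected divergence per site and r is your per-lineage neutral rate. Use synonymous sites for intact genes and noncoding sites for duplicated segments. Exclude transposons, which have their own histories.
5. Compare T with the interval from step 1. If it fits and the structure indicates staggered breaks, use it. If it is clearly older, report the interval for the inversion and T separately for the duplication.
6. If neither the interval nor the structure can be resolved, say that the inversion is no older than approximately T and that the duplication may predate it.

Gene conversion continuing after inversion would invalidate that maximum, and ancestral polymorphism can make an inversion older than its interval. Evidence on how often copy ages mislead is thin, so rely on these checks and apply no correction factor.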